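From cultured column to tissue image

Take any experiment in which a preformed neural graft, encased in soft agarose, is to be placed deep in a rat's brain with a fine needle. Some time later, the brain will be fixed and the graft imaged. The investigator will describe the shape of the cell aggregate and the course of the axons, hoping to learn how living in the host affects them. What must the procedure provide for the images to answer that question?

A graft's final appearance records its delivery as well as its time in the brain. In rats, an open needle occasionally leaves agarose-encased grafts with compressed aggregates and wavy axons, despite a fine bore and careful release. This finding rests on limited qualitative histology. The distortion appears immediately, and in thick cleared sections that leave the graft uncut, so it requires neither degeneration nor a blade.

It follows that a misshapen graft at the endpoint is ambiguous, and that delivery needs protecting.

Delivery has three stages: loading, descent and release. During descent, an open needle can core soft tissue, and a soft gel buckles under lengthwise force. Tissue entering the bore is thus a possible cause, which suggests closing the tip. Since the graft must also get out, the closure has to break on demand. These two requirements give the procedure.

1. To form the closure, seal one end of a 2 cm piece of Isoplast 2510 tubing (inner diameter 559 µm, outer 686 µm) in an electric bag sealer.
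2. To vent and weaken it, shorten the seal to 0.5 mm and cut it three times along the tubing's axis.
3. Load the graft into a needle (inner diameter 420 µm, outer 534 µm), fit the sheath, and connect the needle to a stereotactically mounted syringe.
4. Open the dura and advance to the target.
5. Secure the needle and lift the sheath with forceps, rupturing the seal.
6. Immobilize the plunger with a fixed arm and retract needle and sheath.

Grafts so delivered show distinct somatic and axonal zones without visible compaction, in the modest histology available, which includes no parallel open-needle group.

The argument leaves loading and release unprotected. Persistent compression therefore calls for imaging grafts before loading and after release into medium, where new deformation identifies a handling fault to fix. For the implantations themselves, descend with the tip sealed and open it only at the target.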